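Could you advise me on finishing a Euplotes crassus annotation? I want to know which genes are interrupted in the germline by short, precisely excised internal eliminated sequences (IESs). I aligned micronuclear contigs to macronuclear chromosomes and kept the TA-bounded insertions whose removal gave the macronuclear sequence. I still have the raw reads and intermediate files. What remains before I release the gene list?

Your insertions arise wherever the aligner finds extra DNA between two anchors. A few retained bases cannot anchor it, so closely adjacent IESs merge, fail your filter, and may drop a gene from your list.

Gather the discarded insertions, and reassemble uncalled sites where micronuclear read alignments repeatedly end. Look for two nearby TAs at each macronuclear junction, then find that same TA-spacer-TA block inside the germline segment, allowing one-base spacers. Record two IESs if both are TA-bounded, reach your smallest trusted size, and together restore the junction exactly when deleted. This procedure is unbenchmarked, so verify splits with spanning reads.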